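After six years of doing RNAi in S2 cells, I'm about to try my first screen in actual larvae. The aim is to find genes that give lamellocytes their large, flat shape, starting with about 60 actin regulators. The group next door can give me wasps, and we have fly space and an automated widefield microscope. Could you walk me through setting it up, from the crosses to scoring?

I would cross Tep4-GAL4 (Bloomington 76750) to UAS-RNAi lines, infest the larvae and image fixed bleeds. Though known as a progenitor driver, it stays active in lamellocytes, and its early start should give protein longer to decay. Hml-GAL4 fades as they mature, and atilla-GAL4 is later and weaker.

Pilot with a luciferase hairpin and frl, Rac2 or Cdc42 as positives, which turn lamellocytes stellate, before running batches of ten genes. SCAR or Arp2/3 knockdown leaves their shape normal.

- Add UAS-GFP and the lamellocyte reporter msn-mCherry to the driver stock, and check GFP in lamellocytes.
- Cross 15 virgins to 5 to 8 RNAi males, using two hairpins per gene. Collect eggs for 6 hours at 25°C.
- Expose 50 to 100 second instars to 10 young female Leptopilina boulardi for 2 to 4 hours, then keep them at 25°C, or 29°C for stronger knockdown. Ask for a weakly virulent strain such as G486, since venom can alter lamellocyte shape. Avoid L. heterotoma, which lyses them.
- After 48 hours, bleed 10 to 12 larvae individually into Schneider's medium in glass-bottom wells coated with 0.5 mg/ml concanavalin A, checking each carcass for parasitism.
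- Let cells spread for an hour, fix in 4% formaldehyde for 15 minutes, and stain with far-red phalloidin and DAPI.
- Image at 20x and measure the number, area and circularity of reporter-positive cells.

Unlike in S2 work, the animal is your replicate, so compare per-larva medians with same-day controls and repeat hits from fresh crosses. Always identify lamellocytes by marker, because a size cutoff would discard your best hits. Depletion may vary by target, so before trusting a negative, stain for the protein where possible. It should fade in lamellocytes but persist in neighboring plasmatocytes.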